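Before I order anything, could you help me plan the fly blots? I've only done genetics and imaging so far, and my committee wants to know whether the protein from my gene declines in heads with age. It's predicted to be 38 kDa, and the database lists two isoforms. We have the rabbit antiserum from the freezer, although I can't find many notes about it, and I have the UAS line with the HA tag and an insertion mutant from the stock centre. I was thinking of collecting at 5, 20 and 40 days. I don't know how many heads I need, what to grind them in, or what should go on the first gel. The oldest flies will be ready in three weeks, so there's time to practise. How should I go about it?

Use the three weeks to find out whether the antiserum recognises your protein. Cross UAS-HA to GMR-GAL4 today, since that takes about ten days.

- Freeze flies in liquid nitrogen, vortex to detach the heads, and collect ten per sample.
- Grind them with a pestle in 50 µl of 1x reducing Laemmli buffer, heat at 95°C for five minutes, and spin.
- Load 10 µl (two heads) on a 12% gel. Run wild type, homozygous mutant, driver alone and driven UAS-HA, in duplicate sets.
- After transfer, image a total protein stain and block in 5% milk. Probe one set with antiserum at 1:1,000 overnight at 4°C, and the other with anti-HA.

The right band should weaken or vanish in the mutant (insertions aren't always null, so check the transcript by RT-qPCR), with a strong, larger tagged band on both blots. Tags can slow migration more than their mass predicts, so a strong wild-type band level with the tagged one could be a different protein. Compare every band with the mutant, including faint lower ones. Check both isoforms' predicted sizes, as you may see two bands.

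If it's dirty, try 1:5,000 or preabsorb against mutant extract. If it fails, you'll need another antibody or an endogenous tag, because UAS expression won't report natural changes with age.

Your ages are sensible. Freeze four independent samples per age at -80°C, using one sex and the same time of day. Run the ages together, check linearity with one, two and four heads, and normalise to total protein.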